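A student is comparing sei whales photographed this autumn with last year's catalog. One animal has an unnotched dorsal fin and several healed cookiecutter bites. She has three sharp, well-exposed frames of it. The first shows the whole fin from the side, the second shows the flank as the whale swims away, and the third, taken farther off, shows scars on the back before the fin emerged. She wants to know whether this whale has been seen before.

**Which frames should she keep?**

She should keep all three, provided their features are readable. Neither angle, distance, nor a missing fin justifies rejection.

**Why is the side view insufficient?**

It suits fin outlines, but sunken scars may be clearer at a slant, so the departing frame could supply the match. This benefit is unmeasured, and she can check it by following one scar between frames.

**How should she grade them?**

She should rate scar evidence on focus and contrast alone, adding angle and fin visibility only for a separate fin score.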